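A trace of the surfactant Silwet helps bacteria carry reporter genes into cotton seedlings, but it also turns up wound-responsive transcription. A promoter that looks naturally busy may be reacting to the delivery.

Likewise, sealing a recording pipette onto a cultured neuron sends a calcium wave through some of its neighbours, which fire too readily for several minutes. In both cases, gaining access to living cells changes what they do.

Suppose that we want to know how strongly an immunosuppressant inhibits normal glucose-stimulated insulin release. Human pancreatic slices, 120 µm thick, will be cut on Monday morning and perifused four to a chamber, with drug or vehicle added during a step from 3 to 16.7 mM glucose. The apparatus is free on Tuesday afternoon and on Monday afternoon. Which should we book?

Here, too, access requires an intrusion, and cells measured soon after one may still be reacting to it. The blade corresponds to the inoculation or the pipette, and secretion to transcription or firing. The direction differs, however. Freshly cut slices respond too weakly to glucose, probably because of transient stress. Monday's drug would be tested against an already depressed control, so its effect on normal secretion could be misjudged. Nor does the neuron's short wait carry over, since a few hours of preincubation and washout don't appear to restore slices.

Book Tuesday, and give the slices about 24 hours of recovery in well-oxygenated culture. Put at most three in 1 mL of medium with protease inhibitors, in coated 35 mm dishes with a gas-permeable base. Keep them at 30 °C, changing the medium every 8–12 hours, and then compare drug with vehicle within each donor.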